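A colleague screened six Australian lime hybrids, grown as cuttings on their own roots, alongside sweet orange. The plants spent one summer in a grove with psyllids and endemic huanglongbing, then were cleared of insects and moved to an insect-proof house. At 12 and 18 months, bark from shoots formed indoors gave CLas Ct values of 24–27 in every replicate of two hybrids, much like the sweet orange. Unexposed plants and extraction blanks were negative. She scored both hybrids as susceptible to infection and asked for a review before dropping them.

Bacterial DNA appears in a stem either because bacteria multiplied in that plant or because they arrived from another source. When a scion sits on an infected rootstock or carries an infected inoculum graft, the attached tissue can probably keep supplying cells, which qPCR counts even when dead. Stem Ct then cannot establish susceptibility, and the call needs leaves, forced regrowth, and transmission tests.

These hybrids are on their own roots, with nothing grafted to them. Their outside exposure ended when the insects were removed. The sampled shoots grew afterward, and residue from feeding could not plausibly give such strong signals in new tissue a year and more later. The bacteria multiplied in the hybrids, so her reading is right.

The review needs only the ordinary steps.

1. Check the controls. Sweet orange became positive, showing that exposure worked, while clean blanks and unexposed plants argue against contamination.
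2. Apply the usual starting cutoffs, with Ct up to 34 positive, 34–36 suspect, and above 36 negative. Values of 24–27 are far from the boundary.
3. Check reproducibility. Every replicate of both hybrids was positive on two dates six months apart.
4. Record both as susceptible to infection, stating the tissue, dates, exposure route, and Ct values, and remove them from the resistance shortlist.

There is no reason to hold this decision for cutback tests or two years of recipient grafts, since there is no continuing supply for them to rule out. The result does not say how badly the two hybrids would suffer from disease, which she has not claimed. Nor does it prove the other four resistant, because natural exposure can be uneven, so those should continue through screening. She can drop the two as planned.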